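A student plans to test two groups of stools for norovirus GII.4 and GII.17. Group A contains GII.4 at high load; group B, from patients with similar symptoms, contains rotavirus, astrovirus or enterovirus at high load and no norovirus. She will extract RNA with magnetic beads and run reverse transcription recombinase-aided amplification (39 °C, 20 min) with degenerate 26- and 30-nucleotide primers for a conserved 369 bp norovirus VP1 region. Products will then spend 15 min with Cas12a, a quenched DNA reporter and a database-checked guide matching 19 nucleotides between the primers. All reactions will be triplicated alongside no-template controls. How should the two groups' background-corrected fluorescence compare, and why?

Fluorescence requires two recognition steps. The primers must first amplify a sequence, and that product must then match the guide closely enough to activate Cas12a and cleave the reporter. In group A, abundant GII.4 RNA supplies the intended VP1 target, so both steps should proceed efficiently.

Could the other viruses in group B do the same? Degenerate primers at 39 °C tolerate some mismatches and may generate stray products. However, a false signal would require such a product also to carry a near match to the 19-nucleotide guide, normally beside a suitable PAM. Rotavirus, astrovirus and enterovirus belong to different families and lack a closely similar capsid sequence, and the guide has been checked against databases. A high viral load does not supply the missing sequence, so cross-reaction is very unlikely.

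Group A should therefore give strong fluorescence across its triplicates, while group B should remain at the no-template level, close to zero after background correction.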